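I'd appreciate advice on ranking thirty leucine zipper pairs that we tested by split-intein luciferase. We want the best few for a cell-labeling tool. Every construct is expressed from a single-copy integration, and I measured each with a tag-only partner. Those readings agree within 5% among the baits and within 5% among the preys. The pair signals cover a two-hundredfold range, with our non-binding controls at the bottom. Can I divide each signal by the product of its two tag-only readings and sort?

Yes, go ahead. That division causes trouble when the tag-only product varies widely between pairs and background rises less than proportionally with it, which calls for a line fitted to many non-binders. Your products differ by only about 10%, which is negligible beside a two-hundredfold spread in signal.

Calculate the ratio for each replicate, average by pair, and sort from high to low. Raw signal should give nearly the same order. Take forward the leaders that clearly exceed your non-binding controls, treating differences within replicate error as ties.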